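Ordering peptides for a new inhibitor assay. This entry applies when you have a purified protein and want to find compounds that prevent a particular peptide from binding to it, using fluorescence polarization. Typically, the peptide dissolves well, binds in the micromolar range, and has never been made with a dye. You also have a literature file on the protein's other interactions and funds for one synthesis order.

1. List partners that share the site, because any of them might serve as the tracer.
2. Label the tightest one likely to stay soluble. Your own peptide may precipitate once labeled, or bind too weakly to give much signal.
3. Check tracer solubility, measure its Kd, and add enough protein to bind about half, since excess protein makes inhibitors look weaker.
4. Titrate your peptide of interest unlabeled. A fall toward free-tracer polarization demonstrates competition and provides the positive control.
5. Label your own peptide instead if it stays soluble and binds tightly that way, or has no competitor.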